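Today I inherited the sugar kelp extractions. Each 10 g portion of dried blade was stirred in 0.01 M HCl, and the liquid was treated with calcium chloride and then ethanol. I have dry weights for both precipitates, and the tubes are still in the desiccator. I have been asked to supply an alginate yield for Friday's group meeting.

Ordinarily I would divide pellet weight by kelp weight, but acid this weak frees little alginate. My calcium pellets could be mostly other material, with more fucose than mannuronic acid, inflating the yield severalfold, possibly tenfold. Evidence for that size is thin, so I will hydrolyse portions beside a known alginate and measure their sugars.

My percentage yield is 100 × pellet mass × 0.907 × summed, recovery-corrected mannuronic and guluronic acid mass fractions ÷ dry kelp mass. I will test the ethanol precipitates too, since alginate can escape calcium. Meanwhile, I will report "CaCl₂-precipitated solids, alginate content undetermined".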